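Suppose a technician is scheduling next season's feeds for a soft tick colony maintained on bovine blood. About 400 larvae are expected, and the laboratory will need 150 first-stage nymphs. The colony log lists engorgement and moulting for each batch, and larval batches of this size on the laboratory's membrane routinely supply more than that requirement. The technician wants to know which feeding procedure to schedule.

**When would larvae need something other than a membrane?**

They need an alternative when poor feeding threatens the supply of nymphs. Bench experience is that *Ornithodoros tholozani* larvae feed poorly through membranes, and overnight immersion in blood is a workable substitute for them.

**Which detail settles this case?**

The log shows that these larvae already feed through the membrane and produce enough nymphs, so there is no shortfall to remedy.

**What should be scheduled?**

The technician should book the usual membrane feeds and keep recording moults per larva exposed.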